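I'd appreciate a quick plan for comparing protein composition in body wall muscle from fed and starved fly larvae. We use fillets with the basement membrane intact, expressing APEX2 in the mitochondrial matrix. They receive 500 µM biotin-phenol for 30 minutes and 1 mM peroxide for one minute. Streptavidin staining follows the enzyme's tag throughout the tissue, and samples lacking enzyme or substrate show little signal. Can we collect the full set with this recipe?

Peroxidase radicals label whatever they reach before reacting. From exposed sites in tissue, an excess can reach extracellular matrix micrometres away, which calls for less substrate or a shorter reaction. Your enzyme, however, is enclosed by the inner mitochondrial membrane among densely packed targets, and your images show that the label stays there. Go ahead with the standard recipe. Label independent batches of fed and starved larvae side by side with your negative controls, quench promptly, enrich on streptavidin and compare the groups by quantitative mass spectrometry.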